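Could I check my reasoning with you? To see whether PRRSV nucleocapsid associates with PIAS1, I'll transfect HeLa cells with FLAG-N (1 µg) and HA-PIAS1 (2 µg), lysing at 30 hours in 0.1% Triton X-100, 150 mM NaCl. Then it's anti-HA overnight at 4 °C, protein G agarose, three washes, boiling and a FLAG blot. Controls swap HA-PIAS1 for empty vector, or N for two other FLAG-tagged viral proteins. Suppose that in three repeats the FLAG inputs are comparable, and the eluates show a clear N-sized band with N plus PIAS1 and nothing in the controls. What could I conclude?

The first thing I'd ask is whether N could reach the eluate without PIAS1. It's a basic RNA-binding protein, you're overexpressing it, and 0.1% Triton with 150 mM NaCl is gentle, so sticking to the agarose or antibody is plausible. But your empty-vector sample has a comparable amount of N meeting the same antibody, beads and washes. If N were simply sticking, it would appear there too, and that lane is blank in all three repeats. So that explanation is dealt with. The same lane also shows that the band isn't antibody light chain or something shed from the beads, since those would be present in every eluate.

Then there are the other two viral proteins. They carry the same tag, have comparable inputs and don't come down with HA-PIAS1, so the FLAG tag isn't responsible, and PIAS1 isn't just collecting any overexpressed protein. That leaves a reproducible band that needs both N and PIAS1.

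As with any co-IP from lysate, this shows that two proteins are in the same complex, without telling you whether they touch directly. Association is what you set out to test, though, and the design answers that question.

You could conclude that PRRSV N specifically co-immunoprecipitates with PIAS1, and so associates with it, when the two are co-expressed in HeLa cells.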